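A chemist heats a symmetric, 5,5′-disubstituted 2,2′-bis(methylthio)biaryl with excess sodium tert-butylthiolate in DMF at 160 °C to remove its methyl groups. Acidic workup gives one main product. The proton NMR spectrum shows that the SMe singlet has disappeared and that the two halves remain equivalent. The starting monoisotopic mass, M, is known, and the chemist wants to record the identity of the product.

Start from the atoms that each possible reaction removes.

Replacing two methyl groups with hydrogens removes C₂H₄, so the dithiol weighs M − 28.031. Oxidation removes two more hydrogens, placing the cyclic disulfide at M − 30.047. These conditions can also expel one sulfur and close a dibenzothiophene. Subtracting another 31.972 gives M − 62.019.

All three changes erase the SMe signal while preserving symmetry and coupling pattern, and the last two both leave no SH. Those observations therefore cannot identify the product, but mass can. Count sulfurs by high-resolution mass spectrometry with soft ionization before considering oxidation state, adding sulfur analysis if fragmentation could explain the loss.

Geometry supplies an earlier clue. Closure flattens the biaryl and turns the protons ortho to its central bond into deshielded bay protons. Look above about δ 8 in CDCl₃ for a signal split by at most about 2 Hz, comparing similarly substituted compounds.

Treat the dibenzothiophene as the leading candidate, but let the measurement decide, because the reaction's scope is not established.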